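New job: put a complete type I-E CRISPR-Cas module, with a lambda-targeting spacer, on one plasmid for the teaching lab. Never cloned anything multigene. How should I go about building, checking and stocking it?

I'd amplify the E. coli K-12 genes and join them by Gibson assembly in a p15A vector. Check Addgene first, since adapting an existing plasmid could save weeks.

1. Design it in software. You need cas3 and casABCDE, about 7 kb together, but cas1 and cas2 only for spacer acquisition. Replace the native promoters, because H-NS silences the system. Arabinose control works well, with a ribosome binding site for each gene.
2. Order a repeat-spacer-repeat array with its own promoter and Golden Gate sites for swapping spacers. Choose 32 bases of an essential lambda gene beside a consensus PAM, leaving the PAM out of the spacer. Make two or three, plus a non-targeting control.
3. Amplify 2 to 4 kb pieces with a proofreading polymerase and 30 bp overlaps. Assemble about 0.05 pmol each for an hour at 50°C.
4. Transform DH10B, plating with 0.2% glucose for repression. Screen junctions by PCR, then sequence three whole plasmids. If assembly fails, clone Cascade first and add cas3 afterwards. If clones keep carrying different inactivating mutations, the host may be selecting broken copies, so check that the spacer doesn't match its genome, then try transforming the assembly directly into your assay strain.
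5. Spot lambda vir dilutions on induced lawns of a lambda-sensitive, non-lysogenic host. Look for several logs of protection over the control.
6. Freeze verified strains in 20% glycerol at -80°C, keeping separate master and class stocks, plus DNA. Streak afresh for each class.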